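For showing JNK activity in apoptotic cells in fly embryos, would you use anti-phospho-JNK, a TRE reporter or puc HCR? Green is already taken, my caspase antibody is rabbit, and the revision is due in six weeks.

I'd use puc HCR. It works in your existing genotypes, needs no crosses and avoids a clash with your rabbit antibody.

1. Order probes and far-red (647) hairpins now, leaving red for caspase. Meanwhile, fix embryos for 20 to 25 minutes in 4% formaldehyde with heptane, devitellinise and store in methanol at −20 °C.
2. Run HCR first, hybridising overnight at 37 °C and amplifying at room temperature. Postfix briefly, then immunostain. Pilot this against caspase staining alone, and if your green is GFP, expect to need chicken anti-GFP.
3. Use the leading edge at stages 13 to 14 as your positive control, and a hep mutant or dominant-negative Bsk, if available, to show JNK dependence.
4. Score caspase-positive cells with intact nuclei in single optical sections. Late apoptotic cells degrade their mRNA, so negative corpses tell you little.

TRE-dsRed is better if it is already in your background or one cross away, and its protein can persist after transcripts disappear. However, slow maturation means it can miss rapid embryonic deaths. If you have the stock, set that cross up now as a fallback.

Anti-phospho-JNK comes last because whole-mount staining is often weak or noisy. If the reviewer specifically wants kinase activation, use a mouse monoclonal and include phosphatase inhibitors during fixation.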